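Equally rare attacks in drug-treated and vehicle-treated narcoleptic mice might suggest a useless drug. But brainstem cannulation and vehicle infusion can nearly eliminate attacks by themselves, possibly through stress, leaving no room for improvement.

Immune cells in a collagen droplet can mislead too. With attractant added evenly everywhere, they may still creep outward, perhaps because the gel binds some. Treating that movement as background understates their response to a real gradient. In each case, the control has already travelled part of the treatment's road.

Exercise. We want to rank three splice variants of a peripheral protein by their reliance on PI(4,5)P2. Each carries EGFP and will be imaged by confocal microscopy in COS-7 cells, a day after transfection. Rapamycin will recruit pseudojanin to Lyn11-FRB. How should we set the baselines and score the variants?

Solution. The handiest baseline, the frame before rapamycin, comes after the machinery is installed. The anchor corresponds to the cannula, and any protein it displaces is discounted like the outward creep. Lyn11-FRB can indeed reduce membrane localization, although why, and for how many proteins, is unknown. A strongly displaced variant might have little left to lose and be wrongly ranked least dependent. Dead enzyme and per-cell normalization would both miss this.

Image each variant alone, with anchor and with the complete system, matching expression and total DNA. From mean membrane and cytosolic intensities, calculate L = 100 × M/(M + C), unnormalized. Rank acute responses only where the anchor leaves L unchanged and well above that of free EGFP. Retest weak responders without anchor, using roughly 14 hours of constitutively active versus inactive 5-phosphatase IV.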